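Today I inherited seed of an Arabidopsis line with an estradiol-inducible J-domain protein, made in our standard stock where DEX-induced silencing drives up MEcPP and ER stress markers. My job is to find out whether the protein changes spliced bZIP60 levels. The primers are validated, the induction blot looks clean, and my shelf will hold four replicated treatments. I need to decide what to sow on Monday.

I should sow the standard stock too. Estradiol can damp this marker without any XVE construct, while silencing and MEcPP look normal, so one line alone could fool me. Unstressed baselines can wait. Both genotypes will get DEX, with either estradiol or vehicle, in the same run. I'll score reference Ct minus marker Ct, find each genotype's shift with estradiol, and test the new line's shift minus the stock's as an interaction. The suppression is not widely verified, so the stock's shift will tell me how much it matters here.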